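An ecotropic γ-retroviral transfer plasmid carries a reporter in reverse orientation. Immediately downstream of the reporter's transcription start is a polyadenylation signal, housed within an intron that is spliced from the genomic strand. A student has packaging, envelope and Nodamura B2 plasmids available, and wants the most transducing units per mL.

1. Reversed cassettes usually get B2, so why is that a poor choice here?

Early termination already prevents double-stranded RNA. B2 then offers no rescue and can reduce titer, so omit it.

2. How could the student confirm this thinly documented penalty?

She should titer at least three matched pairs of preparations, one of each receiving B2 and the other equal empty plasmid.

3. What might explain persistently low yields?

Backbone splice sites may compete with the intron. Under VSV-G, progeny that have lost the intron may transduce producers and restart antisense transcription.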